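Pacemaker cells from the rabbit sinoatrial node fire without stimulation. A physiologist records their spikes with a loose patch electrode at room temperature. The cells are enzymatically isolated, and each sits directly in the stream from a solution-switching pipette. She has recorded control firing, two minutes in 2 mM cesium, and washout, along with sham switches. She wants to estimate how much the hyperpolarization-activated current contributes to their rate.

Compare the rate at the end of the cesium application with the control rate, using the recordings already collected. The justification follows from how a solution change becomes a change in firing.

First the blocker must reach the membrane, then it must block the channel, and finally the cell must respond to the lost current. Deep in thick, cool slices, the first two stages can be very slow. ZD7288 may need 70–90 minutes in adult spinal tissue, and an early spike count then reflects incomplete block. Here, an isolated cell sits in the solution stream with no overlying tissue, and cesium blocks rapidly from outside. Both stages take seconds, so two minutes is an adequate exposure.

The calculation is therefore the ordinary one.

1. Count spikes in the last minute of control and divide by the duration to obtain R(control).

2. Do the same for the second minute in cesium to obtain R(drug). This window excludes the solution change.

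3. Calculate fractional slowing as 1 − R(drug)/R(control). Zero means no change, and one means silence.

4. Calculate the washout rate. A return toward control argues against deterioration of the cell.

5. Apply the same calculation to the sham switches, since flow alone could disturb firing. Inspect the waveforms to make sure that apparent pauses are not lost electrode contact.

6. Summarize the slowing across cells, keeping track of which animal supplied each one.

The result estimates the cesium-sensitive contribution to rate. Cesium also affects some potassium channels, and its block of the pacemaker current depends on voltage and may be incomplete, so continued beating does not prove that the current is dispensable. A longer application would remove neither limitation.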